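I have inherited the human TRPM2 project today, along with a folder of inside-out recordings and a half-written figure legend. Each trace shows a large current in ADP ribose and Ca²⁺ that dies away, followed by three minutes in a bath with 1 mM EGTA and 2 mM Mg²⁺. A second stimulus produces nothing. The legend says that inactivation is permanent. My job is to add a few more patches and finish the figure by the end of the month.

Before repeating this, I should ask whether the wash ever let Ca²⁺ off the channel. EGTA leaves around 1 nM. That is negligible for activation, but a state favored by Ca²⁺ must bind it more tightly, and inactivated human TRPM2 seems to stay occupied even there. More identical patches would only repeat the ambiguity.

I need low picomolar Ca²⁺, so I will make 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, brought to pH 7.1 with NaOH. The inherited Mg²⁺ has to go because it competes for CDTA. ADP ribose stays out too, since it stabilizes the Ca²⁺-bound state. Every bath gets 10 µM dioctanoyl-PIP₂ and 200 µM AMP, and the pipette gets 1 mM EGTA.

On each inactivated patch I will try three minutes of EGTA, then three of CDTA, testing after each for just 1–2 s because recovered channels fade quickly. Partial return only after CDTA would support trapping and change the legend.

I should word that cautiously. The evidence is qualitative, CDTA could strip other metals, and living cells never approach such low Ca²⁺.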